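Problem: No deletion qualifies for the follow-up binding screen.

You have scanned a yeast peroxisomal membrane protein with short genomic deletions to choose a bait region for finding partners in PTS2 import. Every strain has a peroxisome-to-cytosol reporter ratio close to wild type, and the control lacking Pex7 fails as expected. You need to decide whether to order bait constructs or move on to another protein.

Dropping the protein now could discard the very region you need. Native Pex7 can be plentiful enough to deliver cargo despite poor recycling, so the scan shows only that no defect was detected at that carrier level.

Remedy: Repeat the scan with scarce Pex7 alongside the original strains. Place a tetracycline-responsive riboswitch just ahead of its start codon. Grow all cultures in rich medium with 0.1% oleate, 2% glycerol and 250 µM tetracycline for 16 hours at 30 °C. Check by immunoblot that repressed strains retain similar amounts, initially about a tenth of normal. If wild-type import suffers, repress less.

Selection: Choose regions whose deletion now lowers the PTS2 ratio relative to wild type while sparing a PTS1 reporter. Loss of both suggests general damage.

Cross-check: Using native-expression cells, remove debris at 2,000g, collect organelles at 20,000g, and divide pellet Pex7 by total Pex7. An elevated fraction suggests trapping even where cargo looked normal. Depletion alone cannot separate poor entry from poor return, so use this result to guide which partners you seek.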